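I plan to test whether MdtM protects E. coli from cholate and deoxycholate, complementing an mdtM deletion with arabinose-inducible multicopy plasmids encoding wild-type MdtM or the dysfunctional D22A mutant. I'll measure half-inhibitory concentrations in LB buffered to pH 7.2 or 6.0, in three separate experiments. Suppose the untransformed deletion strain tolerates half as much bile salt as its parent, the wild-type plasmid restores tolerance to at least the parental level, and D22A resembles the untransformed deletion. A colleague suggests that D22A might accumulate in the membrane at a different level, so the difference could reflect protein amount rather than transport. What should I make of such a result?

I'd first ask which conclusion rests on the mutant. Losing tolerance on deleting mdtM and regaining it with the wild-type gene already shows protection, whatever D22A does. The mutant addresses the narrower question of whether protection needs a working transporter.

Could a difference in amount explain its failure? The parent achieves its twofold advantage from one chromosomal copy, whereas D22A is induced from a multicopy plasmid. If it were functional, even a severalfold shortfall relative to plasmid-borne wild type should leave enough for some rescue. To resemble the deletion, it would have to be nearly absent from the membrane. That is possible, but unlikely for a single alanine substitution at an acidic residue implicated in proton coupling, which has a much more direct way of abolishing activity.

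I'd also consider the reverse, that excess mutant protein stresses the membrane and conceals residual protection. But that burden would have to cancel the benefit almost exactly, for both bile salts and at both pH values. Matching the untransformed deletion is more simply explained by an inactive, reasonably harmless protein. It also argues that the vector and induction do not themselves confer tolerance.

I would therefore conclude that MdtM protects E. coli against cholate and deoxycholate, very probably through its transport activity. A membrane-fraction immunoblot of both plasmid strains under the assay conditions would settle your colleague's point cheaply, but I wouldn't expect it to change that reading. Showing that MdtM itself carries the bile salts would take a direct transport assay.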